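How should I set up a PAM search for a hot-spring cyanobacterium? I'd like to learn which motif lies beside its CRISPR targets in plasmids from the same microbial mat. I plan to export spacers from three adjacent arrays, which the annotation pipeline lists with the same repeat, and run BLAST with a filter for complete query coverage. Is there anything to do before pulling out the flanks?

Yes, look at the spacer ends before you even run BLAST. Adjacent arrays can all be annotated with the same truncated repeat, leaving its remainder attached to each spacer. This is documented, at about eight bases, for a Leptospira interrogans serovar Lai cluster in CRISPRCasdb. Its prevalence in cyanobacteria isn't known.

BLAST may clip the surplus and find the right site, but your coverage filter would then throw that hit away. Padding the hit to full length can bury the PAM inside the supposed target.

1. Pool the unique spacers and give them the same orientation.
2. View them left-justified, then right-justified, looking for a terminal block that nearly all share.
3. Compare your repeat with a well-described relative, if there is one, trying both strands. A block that fills in the missing end is especially convincing.
4. Transfer any shared block to the neighboring repeat, and lengthen the one remaining outer repeat equally into the flanking DNA.

I recommend this because it rebuilds the full repeat, though it hasn't been benchmarked against leaving things alone. If both ends vary, use your export. Otherwise, take both queries and flanks from the new boundaries.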